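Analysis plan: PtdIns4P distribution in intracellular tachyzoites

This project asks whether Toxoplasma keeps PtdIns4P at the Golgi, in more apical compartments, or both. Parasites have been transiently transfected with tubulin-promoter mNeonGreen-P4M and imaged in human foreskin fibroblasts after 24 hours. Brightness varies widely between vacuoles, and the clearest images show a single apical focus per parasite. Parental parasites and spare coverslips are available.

We will not select the clearest images for mapping. Abundant P4M can generate an apical cluster of vesicles holding dense granule cargo, which inflates the apparent apical pool at the Golgi's expense. Growth and egress stay normal, so inclusion will depend on undisturbed cargo.

1. We will add GOLPH3 as the main reporter, because its affinity is micromolar whereas that of P4M is nanomolar. No tandem domains will be used.

2. We will stain GRA3 and the trans-Golgi marker TgSORTLR in parental parasites and those expressing GOLPH3, P4M or non-binding P4M K568A.

3. Granules will be scored from GRA3 alone as dispersed, clustered or absent, in at least 50 vacuoles per condition in each of three replicates. This is the deciding comparison. The mutant's own fluorescence cannot settle the question, since it would miss native and induced structures alike.

4. Cells will be binned by total probe fluorescence, and only bins with parental-like granules will be mapped. This also applies to GOLPH3, which occasionally induces clusters when very abundant.

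5. We will correlate each probe with both markers. Strong GRA3 overlap with poor TgSORTLR overlap will point to an induced cluster. Division stage will be recorded, because P4M moves to the Golgi as division starts while the cargo stays clustered.

6. Suspected disturbance will be checked by measuring GRA3 secretion at fixed imaging settings. With I as mean intensity and A as area, secreted fraction = [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Affected parasites should secrete roughly half as much, and electron microscopy should show undersized vesicles.

7. Any stable line will carry an auxin degron on the probe and be cloned with auxin present.

We will report pool locations without relative sizes, and describe probe-dependent clusters as induced. Sequestration will be offered only as their likely cause.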